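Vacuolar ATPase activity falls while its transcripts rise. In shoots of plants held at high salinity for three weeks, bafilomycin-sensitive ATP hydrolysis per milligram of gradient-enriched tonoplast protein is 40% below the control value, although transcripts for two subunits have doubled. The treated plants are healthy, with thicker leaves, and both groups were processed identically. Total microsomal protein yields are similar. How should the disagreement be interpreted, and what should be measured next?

The results need not conflict. Transcripts often predict V-ATPase abundance poorly, and activity per milligram depends on what else is in the fraction. My first suspicion is that salt changed the fraction's composition, which identical processing and similar microsomal yields do not exclude.

Test these explanations in order:

1. The fraction contains proportionally less tonoplast, because membrane densities shifted. Measure bafilomycin-sensitive activity in the starting microsomes and across the gradient, including the pellet, and blot for tonoplast, plasma membrane and ER markers. If the deficit disappears in microsomes, adjust the collection window.
2. There are fewer complete pumps. Blot for a peripheral subunit (A or E) and a membrane subunit (a or c). Loss of both indicates lower abundance, whereas a lower peripheral share indicates dissociation, in the plant or during preparation.
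3. Each pump is less active. If abundance and assembly are unchanged, compare ATP saturation curves with and without fresh 5 mM DTT, and grind both tissues together to test for extraction damage.

Start with the microsome assay and one blot, using at least four biological replicates. Express total activity per leaf area and dry mass too, since the leaves have thickened.

If the decrease holds, measure ATP-driven and pyrophosphate-driven proton pumping, because tighter coupling or more V-PPase activity could explain why the plants stay healthy.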